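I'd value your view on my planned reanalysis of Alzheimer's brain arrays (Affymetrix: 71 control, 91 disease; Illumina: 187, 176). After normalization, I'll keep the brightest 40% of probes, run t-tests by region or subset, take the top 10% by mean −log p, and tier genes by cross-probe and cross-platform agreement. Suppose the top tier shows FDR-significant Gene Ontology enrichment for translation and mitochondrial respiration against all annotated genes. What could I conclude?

Let's follow what each step selects. Post-mortem handling and extraction recover RNA, but also record agonal stress, degradation and neuronal loss. Labelling then converts degradation into probe-dependent signal loss. These effects could produce real group differences without altered regulation within cells, so we need RNA quality and cell composition as covariates.

Next, hybridization and our brightness filter remove noise, but also select abundant brain transcripts, among which ribosomal and respiratory genes are prominent. The t-tests favour precisely measured genes, and cross-probe and cross-platform agreement favour them again. We then compare the survivors with all annotated genes, many of which could never have qualified. If nearly all ribosomal genes pass a filter retaining 40% of genes, a random draw is already enriched roughly 2.5-fold. For categories this large, that can readily reach FDR significance, and both platforms share the bias.

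So we cannot yet conclude that Alzheimer's preferentially affects translation or respiration, because these terms could appear with no disease effect. We should use as background only genes eligible for the top tier, ideally matched for intensity and probe count, and rerun the whole pipeline with diagnosis labels permuted within datasets, keeping each donor's regions together. Enrichment exceeding that null and surviving covariate adjustment would support a disease association.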